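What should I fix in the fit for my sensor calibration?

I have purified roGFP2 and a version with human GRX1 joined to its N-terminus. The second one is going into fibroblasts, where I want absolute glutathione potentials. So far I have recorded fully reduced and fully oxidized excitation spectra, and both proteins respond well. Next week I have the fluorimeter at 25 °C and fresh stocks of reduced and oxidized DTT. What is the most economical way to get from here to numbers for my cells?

Most people would titrate only the plain roGFP2, or look up −280 mV, and assign that midpoint to both proteins, since an enzyme should change only the rate. That shortcut would leave your fibroblast potentials about 10 mV too oxidizing. Joining on GRX1 modifies the sensor itself, and the fusion's midpoint lies near −290 mV. Let each protein have its own midpoint in the fit.

Start by preparing degassed pH 7.0 buffers spanning roughly −330 to −250 mV. Set their potentials with E = −323 + 12.85 ln([DTTox]/[DTTred]). Put both proteins through the same series on the same day, allowing 2–3 hours for equilibration. This way, any error in the DTT reference value moves both curves equally.

Subtract blanks and take R as the 405/488 excitation ratio. For each protein, measure Rred with excess DTT and Rox with H₂O₂, and obtain k by dividing its oxidized 488 nm signal by its reduced signal. The degree of oxidation is:

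OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

Now fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] separately for the two proteins. You should expect the fusion's curve to fall on the negative side of the other. If that gap repeats, keep it, and do not write it off as a bad preparation. Strain on the barrel is one possible explanation, but it is unproven, and the size of the shift has had little independent checking. Your linker could also matter, which makes your own fit the best value to use.

In the fibroblasts, measure Rred, Rox and k afresh. Insert cellular OxD and the fusion's fitted E°′ into the same equation, which assumes 25 °C, then subtract 59.16 × (pH − 7) mV. Near 10% or 90% oxidation, cross-check with another sensor of overlapping range, using its own midpoint. Publish the midpoint and pH with your results.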